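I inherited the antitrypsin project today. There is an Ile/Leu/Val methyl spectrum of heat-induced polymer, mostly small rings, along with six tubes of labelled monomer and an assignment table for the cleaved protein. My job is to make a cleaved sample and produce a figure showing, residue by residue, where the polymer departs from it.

What will a coloured residue in that figure mean? It only tells me about polymerisation if my monomer has no peculiarities of its own.

My instinct is Glu-C, since it turns over without getting caught. But it cuts P5–P4, so sheet A would receive four fewer residues. Methyls around the bottom of the sheet would be off by up to 0.3 ppm or so, and I would be calling that linkage strain. A melting curve wouldn't warn me.

So I need P1–P1′ cleavage, which means chymotrypsin and sacrificing a lot of protein as covalent complex. I'll pilot two parts bovine enzyme to three parts antitrypsin by moles, at 37 °C overnight. Serine protease inhibitors come next, then anion exchange in 20 mM Tris, pH 8.0, running from 0 to 1 M NaCl. A gel will show which fractions are free of complex and intact protein.

I'll copy the polymer's buffer and temperature, carry over assignments within 0.05 ppm in ¹H first, and colour by √[ΔδH² + (ΔδC/4)²].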